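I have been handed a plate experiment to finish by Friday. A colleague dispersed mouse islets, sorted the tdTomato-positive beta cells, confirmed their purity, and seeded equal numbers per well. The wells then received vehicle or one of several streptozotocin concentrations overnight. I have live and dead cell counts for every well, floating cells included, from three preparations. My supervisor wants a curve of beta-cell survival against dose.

Most people would divide each well's live count by the vehicle mean and plot that against dose. Is anything wrong with that? With intact islets I would hesitate, because a dose only slightly above the selective one can kill the non-beta cells too, and I would need separate survival figures for each type. But these cells were sorted before treatment, so the cells being lost are beta cells. I will normalize to vehicle within each preparation, average the three, and draw the usual curve.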